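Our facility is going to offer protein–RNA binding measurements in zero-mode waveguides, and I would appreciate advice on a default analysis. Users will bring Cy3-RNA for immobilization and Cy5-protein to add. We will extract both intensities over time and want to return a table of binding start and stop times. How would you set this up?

Have the pipeline examine both channels before trusting their ratio. Some waveguide traces show acceptor excursions with no donor loss. These raise apparent FRET, so a standard midpoint cutoff can enter them in your table as binding.

Route such traces to a second score, M(t) = A(t) × [D(t) − D0]², which needs a donor change to become large. A and D are the acceptor and donor intensities. For D0, try the median of the high donor plateau, after removing blinks and bleaching. Measure bound M where stray signal is lowest, and begin with one threshold per trace at an eighth to a quarter of that, noise permitting. Check that starts and stops show opposing steps.

The score's track record covers E. coli S15 with a stable donor and FRET around one half, and doesn't show greater accuracy than manual thresholds. For each new pair, compare both methods, including the worst baselines, and request a donor-labeled nonbinding mutant at working protein concentration. If M finds events there, recheck blinks, D0 and thresholds. Report midpoint calls when the methods match, and switch to M when those calls lack donor drops.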